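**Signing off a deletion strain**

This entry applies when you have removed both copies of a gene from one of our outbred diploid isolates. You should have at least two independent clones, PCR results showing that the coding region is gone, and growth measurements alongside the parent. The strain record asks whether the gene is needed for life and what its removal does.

1. Leave both answers blank for now. Every clone may have lost heterozygosity across a chromosome, possibly because only such cells survived, and locus PCR would miss it.
2. Sequence the immediate parent, all nulls and control edits, because controls show what the procedure alone does.
3. Plot alternate reads/total reads at parental heterozygous sites genome-wide. Runs near 0 or 1 mark lost heterozygosity.
4. If every null has long runs, record "viable in an altered background." The parent might still need the gene, and newly homozygous variants might cause the phenotype.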